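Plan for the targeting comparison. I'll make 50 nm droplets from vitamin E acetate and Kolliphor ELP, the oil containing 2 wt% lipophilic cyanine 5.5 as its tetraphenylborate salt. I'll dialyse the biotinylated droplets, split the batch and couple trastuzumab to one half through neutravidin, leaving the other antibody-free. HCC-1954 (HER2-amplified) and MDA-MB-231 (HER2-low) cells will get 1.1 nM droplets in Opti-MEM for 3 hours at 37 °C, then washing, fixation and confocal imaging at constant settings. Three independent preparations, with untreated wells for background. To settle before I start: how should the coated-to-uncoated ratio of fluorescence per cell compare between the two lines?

The ratio should be clearly higher in HCC-1954, probably severalfold above one, and close to one in MDA-MB-231. The exact size will depend on coupling efficiency and nonspecific uptake.

HCC-1954 carries very roughly a million HER2 molecules per cell, so coated droplets can bind through several antibodies at once and accumulate over three hours, both on the surface and in endosomes. MDA-MB-231 offers far fewer sites. The PEG shell from Kolliphor ELP should keep uptake of uncoated droplets low in both lines, and taking a ratio within each line largely cancels differences in cell size and general endocytic activity.

The dye is only dissolved in the oil, so could it escape and stain the cells by itself? That would add signal regardless of antibody and pull both ratios towards one. To erase the difference, escaped dye would have to outweigh the receptor-bound signal. However, a lipophilic cyanine paired with tetraphenylborate is very soluble in oil and almost insoluble in water, and Opti-MEM without added serum provides almost no lipoprotein or albumin to carry it away. Little should transfer in three hours. Both halves also come from one dialysed batch, so they start with the same dye loading.

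I'll go ahead as planned, subtract each line's untreated background, and calculate the ratio separately for each of the three preparations. A higher ratio in HCC-1954 can be read as HER2-directed targeting of the droplets.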